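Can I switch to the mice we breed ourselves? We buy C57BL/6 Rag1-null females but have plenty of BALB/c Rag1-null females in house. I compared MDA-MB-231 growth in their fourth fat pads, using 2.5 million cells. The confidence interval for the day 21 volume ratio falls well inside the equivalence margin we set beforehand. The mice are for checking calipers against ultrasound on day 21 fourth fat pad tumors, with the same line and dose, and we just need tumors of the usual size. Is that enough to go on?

Yes, go ahead and switch.

A result like yours causes trouble when someone carries it to another implantation site or takes it to mean that host background hardly matters. With this line, strains that look alike in the fat pad can differ under the flank skin. The flank can likewise miss a stromal gene effect that shows in the fat pad. A general claim about hosts therefore needs both sites.

Your next job uses the same site, line, dose and day as your comparison, and size is all you need from the tumors. You have measured exactly what the decision depends on. A flank arm would use more animals without changing the answer.

Document it in the ordinary way. Take the difference in mean log volume between strains, exponentiate the estimate and its confidence limits, and show them beside your preset margin. Having the whole interval inside that margin is what supports equivalence. Then record that the hosts gave equivalent day 21 fat pad volumes at this dose, and start using your own colony.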